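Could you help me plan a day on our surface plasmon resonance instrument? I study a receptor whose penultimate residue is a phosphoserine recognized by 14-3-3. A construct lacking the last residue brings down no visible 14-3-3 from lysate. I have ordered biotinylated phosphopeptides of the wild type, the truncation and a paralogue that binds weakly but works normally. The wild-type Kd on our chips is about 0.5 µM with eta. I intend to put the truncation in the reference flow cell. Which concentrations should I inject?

Give the truncation a measuring flow cell, and use unphosphorylated peptide as your reference. The truncated phosphopeptide probably binds, so subtracting its response would distort every curve.

Your pull-down required the cell to phosphorylate the receptor first. Losing the neighbouring residue can hamper the kinase as well as loosen 14-3-3, and two moderate defects can multiply into a blank lane. The peptide you ordered arrives with its phosphate already attached.

First, set your expectation at roughly 3 to 25 times the wild-type Kd, or about 1.5 to 12 µM. That could well be tighter than the paralogue. The multiplier comes from very few tails, so keep the initial series wide.

Second, capture the peptides at low, similar densities and inject eta from 1 nM to about 100 µM, allowing responses to level off. Fit response = baseline + amplitude × P/(Kd + P), where P is the injected concentration. Repeat with closer spacing near the fitted Kd.

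Third, run the paralogue with the same isoform on the same instrument. Surface and solution values can differ about fivefold, so a borrowed number could reverse your ranking.

Fourth, find out how well the truncation gets phosphorylated, which these chips cannot tell you. Sample a kinase reaction early, before both substrates reach completion. Then resolve the cellular receptors on a phosphate-affinity gel, identifying bands with a phosphatase-treated sample and a serine-to-alanine mutant. Divide the phosphorylated signal by the total.

Fifth, if the tail has an adjacent phosphosite, order the doubly phosphorylated peptide too. An upstream phosphate can severely weaken binding, which makes kinase-treated material an unreliable substitute.

Finally, read the measurements together. Should the truncation match or beat the working paralogue, lost affinity is an insufficient explanation for its failure in cells, and you should pursue phosphorylation and other partners.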